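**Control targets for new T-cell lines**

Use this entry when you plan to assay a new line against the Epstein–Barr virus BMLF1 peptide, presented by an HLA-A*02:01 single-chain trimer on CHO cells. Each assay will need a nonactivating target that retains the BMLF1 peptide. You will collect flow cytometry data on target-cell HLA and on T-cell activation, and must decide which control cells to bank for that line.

1. **Choose V152E, unless K66A is already known to silence this line.** K66A is the traditional mutation and works for many receptors, but a hepatitis B E183-specific line still responds to it. V152E eliminates that response and also silences an unrelated receptor specific for HIV Gag.

2. **Introduce it into the BMLF1 trimer.** Only a complex that normally stimulates can reveal a loss of recognition. Take the first residue of the mature heavy chain as position 1, or you will alter the wrong site.

3. **Express mutant and wild type transiently, in separate cultures.** This lets you assess the candidate before spending time on cloning cells.

4. **Stain total surface HLA-A2 and match the levels.** A weak response tells you little if the mutant is also less abundant.

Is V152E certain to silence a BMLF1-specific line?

No. Its silencing is established for just two specificities, and it is known to outperform K66A only for the E183 line. That earns it the first attempt, while the remaining steps settle whether it works for yours.

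5. **Coculture the line for three hours with wild-type, mutant and untransfected targets.** Wild type shows that the T cells can respond, and untransfected cells set the background.

6. **Measure CD107a, IFN-γ and TNF.** The mutant should sit at background for each. If it does not, it is still an agonist, so screen other helix substitutions from step 2.

7. **Repeat the comparison with stable clones.** These are the cells that later assays will rely on.

8. **Record the line and conditions tested.** Silence alone does not make a trimer inert, since a nonstimulatory V152E trimer can enhance responses to agonist on the same cell.

Bank the mutant as this line's control only when it stays at background while equally expressed wild type activates.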